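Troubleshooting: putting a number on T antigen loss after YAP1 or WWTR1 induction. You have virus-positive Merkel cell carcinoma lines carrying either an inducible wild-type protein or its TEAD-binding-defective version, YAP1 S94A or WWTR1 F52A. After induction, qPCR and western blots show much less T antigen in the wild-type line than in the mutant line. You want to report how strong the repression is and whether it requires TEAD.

Measure each construct against an induced GFP line made in the same vector. The mutants are unsafe baselines because they can raise T antigen while the wild-type proteins lower it. If wild-type halved expression and the mutant raised it 1.5-fold, their ratio would make twofold repression look threefold.

1. Grow all lines with and without inducer. Collect RNA around day 3 and protein around day 6.
2. Confirm that only wild-type induces the TEAD target CCN1. Flat CCN1 does not prove that the mutant is inert.
3. Calculate L = log2(induced/uninduced) for each line.
4. Report W = L(wild-type) − L(GFP) and M = L(mutant) − L(GFP) separately, with two-sided tests.

Negative W with zero or positive M supports TEAD-dependent repression, though it may be indirect. Expect wild-type to roughly halve the transcripts. Positive M also reveals an activity of the mutant, whereas similar shifts in both suggest a TEAD-independent effect or overexpression stress.

The rise is unexplained and has been seen in few cell lines, so measure its size in yours.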